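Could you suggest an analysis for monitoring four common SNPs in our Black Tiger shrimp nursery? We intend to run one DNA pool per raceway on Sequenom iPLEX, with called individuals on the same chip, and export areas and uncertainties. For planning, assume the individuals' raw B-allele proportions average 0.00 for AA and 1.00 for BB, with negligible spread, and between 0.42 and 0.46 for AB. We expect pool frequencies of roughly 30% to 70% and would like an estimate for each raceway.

Most people would begin with raw peak areas and a heterozygote correction for unequal allele signals, and that is the right plan for your four SNPs.

It falls short in these shrimp when homozygotes scatter or sit away from the ends of the scale. Subtracting each peak's uncertainty can greatly reduce the scatter, and calibrating on all three genotype means handles the displacement. Your homozygotes are already tight at 0 and 1, which leaves only the heterozygote imbalance to correct.

1. Use the uncertainties in your normal quality screening, and remove failed assays.
2. For each SNP, calculate k as the mean of area_A/area_B among called heterozygotes. They carry equal copies of both alleles, so k measures how much more strongly A registers.
3. For each pool, calculate f_B = k·area_B/(area_A + k·area_B).

This brings a heterozygote-like signal to 0.5 and leaves both endpoints where they belong. Apply each SNP's own k and report f_B for every raceway.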